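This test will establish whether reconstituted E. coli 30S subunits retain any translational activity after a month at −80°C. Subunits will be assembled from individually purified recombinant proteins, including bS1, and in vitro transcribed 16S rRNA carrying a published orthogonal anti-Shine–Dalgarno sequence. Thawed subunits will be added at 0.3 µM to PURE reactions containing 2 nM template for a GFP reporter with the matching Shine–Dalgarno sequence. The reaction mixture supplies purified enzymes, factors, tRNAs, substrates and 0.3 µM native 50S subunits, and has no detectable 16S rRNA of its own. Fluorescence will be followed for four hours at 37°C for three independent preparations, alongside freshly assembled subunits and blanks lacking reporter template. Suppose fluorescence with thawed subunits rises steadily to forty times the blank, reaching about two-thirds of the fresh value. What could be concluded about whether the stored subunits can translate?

GFP fluoresces only after nearly its whole chain has been made and folded, so a steady rise to forty times the blank is strong evidence of protein synthesis. Fluorescence from the reagents, or drift in the instrument, would also appear without template. What remains to settle is whose small subunits did the work.

Native 50S preparations can carry over some 30S subunits, and a blank without template would not reveal them, since they would have no reporter to translate. Here, though, the mixture containing those 50S subunits has no detectable 16S rRNA, and there can be no 30S subunit without it. Any trace below detection would also carry the natural anti-Shine–Dalgarno sequence and initiate poorly on this orthogonal reporter, though labs differ on how much expression leaks through, from none detectable to about a tenth of normal. The same handicap applies to any stray subunits that survived purification of the recombinant proteins. I cannot see a contaminant that is both scarce and mismatched producing two-thirds of the signal obtained with 0.3 µM fresh, matched subunits. A further reaction omitting the added 30S would therefore be very unlikely to change my reading.

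Reconstitution from transcribed rRNA often gives less active subunits than cells do, partly because the RNA lacks its natural modifications. That could have made a negative result hard to interpret, but it cannot create a positive one. Some thawed particles might also refold during the incubation at 37°C, yet material that works once thawed and warmed has retained activity in the sense being asked. With three independent preparations, a single lucky assembly is not a serious worry either.

I would not take the comparison with fresh material to mean that exactly two-thirds of the particles survived. Yield over four hours also depends on how fast each ribosome works, on GFP maturation and on the depletion of substrates. The question is only whether any activity remains, and the signal is far above what that requires. I conclude, with high confidence, that the subunits can still translate after a month at −80°C.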